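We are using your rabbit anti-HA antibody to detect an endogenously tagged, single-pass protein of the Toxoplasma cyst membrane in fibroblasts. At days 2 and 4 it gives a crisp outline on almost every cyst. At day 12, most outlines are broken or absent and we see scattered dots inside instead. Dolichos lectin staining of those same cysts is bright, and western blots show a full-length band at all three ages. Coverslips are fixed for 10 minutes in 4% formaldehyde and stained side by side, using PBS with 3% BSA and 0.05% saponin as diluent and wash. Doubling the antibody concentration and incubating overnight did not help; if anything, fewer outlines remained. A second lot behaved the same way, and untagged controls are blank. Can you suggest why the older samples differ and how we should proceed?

The likeliest cause is that saponin is extracting your protein from the older cyst membranes during staining. Cysts become more detergent-sensitive as they mature, so identical staining can mimic relocation, although not every protein is affected. Formaldehyde fixes membrane proteins incompletely, and losing more outlines overnight fits extraction better than insufficient antibody. Dolichos labels wall glycans, so it can stay bright regardless. The dots may be displaced or newly accessible protein.

Please split day-12 coverslips, with day-2 and day-4 controls, between your current method and a single 10 minute treatment with 0.01% saponin followed by detergent-free blocking, antibodies, lectin and washes. Use the original antibody dilution for one hour. Try both after your usual fixation and after 20 minutes in 4% formaldehyde with 0.05% glutaraldehyde, quenched with fresh 0.1% sodium borohydride. Keep an untagged control, as glutaraldehyde can raise background. If outlines return with less detergent or stronger fixation, use that condition for your protein at all ages. The brief treatment can leave cysts up to about day 3 unstained by Dolichos, so identify cysts by phase and a bradyzoite marker, and keep parallel continuous-saponin coverslips for the wall.

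If outlines do not return, the mature wall may be masking the tag. Try cold methanol, and consider moving the tag to the other terminus. Triton X-100 is best kept as an extraction control, since it can strip cyst membrane proteins.

Real relocation remains possible, because a full-length band says nothing about position. Before concluding that, we suggest live imaging of a fluorescent fusion or immuno-electron microscopy.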